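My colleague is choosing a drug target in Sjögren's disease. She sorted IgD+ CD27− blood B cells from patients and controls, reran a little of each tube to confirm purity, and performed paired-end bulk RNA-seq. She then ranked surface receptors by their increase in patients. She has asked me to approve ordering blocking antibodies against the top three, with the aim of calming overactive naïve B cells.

The order should wait until she knows which cells produced the signal. If patient tubes contain more CD27-negative memory cells, memory genes will climb her ranking without any change in naïve cells. Her rerun cannot detect this, because it uses the markers that admitted them.

She should reconstruct immunoglobulin sequences from her existing reads, then tabulate isotypes and mutations per sequence for each donor. Naïve receptors are IgM/IgD and close to germline. Switching or heavy mutation suggests contamination, although a stray substitution does not, and raw read shares exaggerate plasmablasts. If contamination differs by group, she should rerank with it as a covariate and confirm the candidates in single cells.

Her tubes may prove fine, since laboratories disagree about this gate. Memory content approaching a third is possible with CITE-seq gating, but physical sorts look far purer, and the reason is unknown.

I would add CD20, CD21 and CD24 gates only if her sequences show a problem. They reduce yield, may leave the disease bias intact, and are untested on sorters or in autoimmunity.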